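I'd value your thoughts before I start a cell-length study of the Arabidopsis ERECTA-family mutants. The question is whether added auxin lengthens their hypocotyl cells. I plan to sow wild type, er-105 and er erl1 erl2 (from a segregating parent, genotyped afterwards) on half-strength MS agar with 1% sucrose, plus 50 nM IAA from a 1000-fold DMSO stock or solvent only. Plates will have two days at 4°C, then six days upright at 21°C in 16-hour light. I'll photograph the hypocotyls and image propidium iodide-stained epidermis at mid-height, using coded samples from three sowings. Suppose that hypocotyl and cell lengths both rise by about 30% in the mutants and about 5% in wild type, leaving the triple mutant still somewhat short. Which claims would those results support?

I start with the IAA, some of which will degrade in illuminated MS medium or be conjugated after uptake. That makes 50 nM a starting dose, but cannot create a difference from solvent controls. Could it instead inhibit elongation and hide a rescue? High auxin can, but this dose is low for hypocotyls, even if it shortens roots, and every genotype grew longer. Inhibition would have to be substantial and selective for wild type to explain the contrast, which seems unlikely.

Next I follow growth into the measurement. Mid-height epidermal cells are only a sample, and cell files differ, so I would compare equivalent files. Still, matching 30% gains in cell and organ length leave little to be explained by extra cells. Genotyping afterwards properly identifies the triples.

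I would conclude that added auxin lengthens the mutants' hypocotyl cells, that elongation largely accounts for their longer hypocotyls, and that they respond proportionally more than wild type, supported by a genotype-by-treatment comparison. The triple mutant is partially rescued at this dose, so it can respond to auxin without these three receptors. That fits auxin being limiting in the mutants, but does not establish reduced auxin synthesis, or that the remaining shortfall is independent of auxin.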